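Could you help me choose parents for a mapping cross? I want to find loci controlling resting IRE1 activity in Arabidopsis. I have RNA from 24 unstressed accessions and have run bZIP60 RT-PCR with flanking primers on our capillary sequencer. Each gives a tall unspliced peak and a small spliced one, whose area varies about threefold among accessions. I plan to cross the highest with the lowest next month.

PCR across the bZIP60 double hairpin can yield a small, reproducible spliced-size peak from purely unspliced template. Your ranking could therefore reflect transcript abundance, and you might end up mapping bZIP60 expression. Establish which peaks exceed background before crossing.

1. Rerun the accessions beside replicate genomic DNA reactions, using identical primers, polymerase, cycling and the same capillary run. Cover your samples' range of unspliced input so that each has a matched background.

2. Include IRE1 double mutant cDNA, which should correct to about zero, and a DTT-treated positive.

3. Test both peaks for linearity by diluting template. If the unspliced peak saturates, percentages will be inflated. Instead, process a dilution series of in vitro transcribed spliced RNA like the samples and calculate copies per microgram as N × D / m − B. N is interpolated copies, D is the cDNA dilution factor, m is micrograms of RNA, and B is genomic background on that scale.

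4. Rank by corrected values, counting only signals over three standard deviations above mean background.

If no accession passes, this assay gives you no resting trait to map.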